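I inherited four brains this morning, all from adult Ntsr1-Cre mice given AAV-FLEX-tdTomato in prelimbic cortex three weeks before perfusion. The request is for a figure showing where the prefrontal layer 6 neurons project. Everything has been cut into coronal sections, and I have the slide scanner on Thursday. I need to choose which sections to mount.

Most people would mount the injection site and thalamus, but that could miss my strongest projection. Labs report different prefrontal patterns: sparse layer 5a cells with heavy accumbens innervation and no layer 6 labeling in GN220, or mostly layer 6 corticothalamic cells in a line listed as GN209. Nobody has tested whether the founder is responsible, so I must check these brains directly. I'll look up our line and mount both accumbens and thalamus. I'll also counterstain to see whether the somata sit between the calbindin and Ctip2 bands (5a) or within the FoxP2 band (6).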